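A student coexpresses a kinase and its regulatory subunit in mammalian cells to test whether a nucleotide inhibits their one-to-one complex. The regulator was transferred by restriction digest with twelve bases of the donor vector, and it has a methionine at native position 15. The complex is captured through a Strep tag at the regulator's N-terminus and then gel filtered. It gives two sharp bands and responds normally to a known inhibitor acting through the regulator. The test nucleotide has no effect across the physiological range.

Question 1. When could a construct like this give a misleading negative result?

Answer. The danger arises when an untagged subunit with an early internal methionine is recovered through its partner. Inherited bases before the start codon may shift initiation downstream, and the shortened subunit can dominate the preparation, assemble normally and lack regulation. Evidence for this is limited, and many leaders do no harm.

In that setting, one estimates the loss at 0.11 kDa per residue, removes the inherited bases, and preserves an untagged terminus with its native second residue. One also builds a deliberate internal-start control and sequences both plasmids from promoter through downstream junction. The complexes are then compared on a gel resolving 1–2 kDa, and their activities and dose responses are compared with those of the enzyme alone.

Question 2. Does that danger apply to this preparation?

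Answer. It does not, because capture depends on the regulator's own N-terminal tag. Any molecule initiated at methionine 15 would lack the tag and would wash through with its bound kinase. Each complex contains only one regulator, so a short copy cannot ride along with a tagged one. The purification has therefore selected for the intact end. A tag can itself disturb regulation, but the normal response to the known inhibitor shows that this route of inhibition still works.

Question 3. What should the student do next?

Answer. The student should analyze the experiment in the ordinary way, without recloning or making a deletion. That means subtracting the no-enzyme background, confirming that rates come from the linear part of the reaction, and normalizing to the vehicle control. Independent preparations should be plotted against nucleotide concentration with their uncertainty, alongside the known inhibitor. The supported conclusion is that the nucleotide does not detectably inhibit this tagged complex over the tested range under these assay conditions.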